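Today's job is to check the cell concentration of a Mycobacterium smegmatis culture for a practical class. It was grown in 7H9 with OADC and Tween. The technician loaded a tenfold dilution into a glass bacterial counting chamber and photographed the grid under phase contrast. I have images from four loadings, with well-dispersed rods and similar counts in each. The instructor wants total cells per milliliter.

Could cells have been lost from the glass? That happens when broth smears are heat-fixed and then stained, because albumin and heat alone hold poorly through the rinses. For those slides I would add UV-C after heating. These cells, though, were photographed in liquid inside a chamber, with no staining or rinsing to carry them away. The ordinary calculation applies. I will divide the mean count per square by the volume above one square in milliliters, multiply by ten, and report the average and spread across loadings.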